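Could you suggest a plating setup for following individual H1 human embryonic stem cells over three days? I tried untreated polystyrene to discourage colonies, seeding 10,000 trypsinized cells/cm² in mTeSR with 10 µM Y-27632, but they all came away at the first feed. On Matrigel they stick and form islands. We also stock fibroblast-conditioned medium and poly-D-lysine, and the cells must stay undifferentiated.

Switch to fibroblast-conditioned medium, keeping your untreated dishes, density and continuous 10 µM Y-27632. Blocking ROCK loosens myosin II-dependent junctions, but attachment to bare plastic also depends on the medium, probably through factors mTeSR lacks. Expect mostly separate, self-renewing cells on the bottom by days 2–3, and passage every 3–4 days. If mTeSR is essential, use poly-D-lysine and accept more clustering. This rests on one laboratory's evidence, so verify Oct3/4, Nanog, three-germ-layer potential and the return of colonies on Matrigel without inhibitor.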